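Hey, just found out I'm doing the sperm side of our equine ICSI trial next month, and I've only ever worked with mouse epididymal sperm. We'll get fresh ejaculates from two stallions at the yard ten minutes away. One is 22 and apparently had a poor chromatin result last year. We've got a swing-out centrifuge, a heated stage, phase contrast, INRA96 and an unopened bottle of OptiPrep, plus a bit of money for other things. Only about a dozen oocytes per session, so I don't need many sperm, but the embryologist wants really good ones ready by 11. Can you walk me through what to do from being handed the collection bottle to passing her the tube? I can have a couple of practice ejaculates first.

I'd buy an equine colloid such as EquiPure and follow it with a swim-up. You'll also need a buffered, albumin-containing sperm medium agreed with your embryologist.

1. Collect at 8:30. Filter off the gel, dilute at least 1:1 in INRA96 at 37°C and transport insulated at room temperature, since stallion sperm cold-shock easily.
2. Check motility, count and dilute to at most 100 million per ml.
3. Layer 1 to 2 ml over room-temperature colloid, using the manufacturer's volume. Spin at 300 × g for 20 minutes, brake off.
4. Remove the upper layers, transfer the pellet with a clean tip into 5 ml of medium, and spin at 300 × g for 5 to 10 minutes.
5. Place 50 to 100 µl of pellet under 1 ml of medium and tilt at 37°C for 20 minutes.
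6. Take the top 300 µl and check motility and morphology. Around a million per ml, over 80% motile, is ample. Hand it over labelled, at room temperature.

Your OptiPrep can replace the colloid, though ICSI outcomes are uncertain, so practise both. Mix extended semen 1:1 with it, giving 30% iodixanol, where intact sperm mostly float and dead or DNA-fragmented ones sink. Layer this above 40% and below 20% iodixanol in isotonic buffer, 2 ml each. Spin at 1,000 × g for 20 minutes, discard the surface band, then collect and wash only the 20%/30% interface.

Collect the older stallion a few times the preceding week to clear aged sperm, and test his DNA fragmentation before and after each practice preparation. If it stays high, try a microfluidic chip such as ZyMōt. Always keep some washed pellet as backup.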